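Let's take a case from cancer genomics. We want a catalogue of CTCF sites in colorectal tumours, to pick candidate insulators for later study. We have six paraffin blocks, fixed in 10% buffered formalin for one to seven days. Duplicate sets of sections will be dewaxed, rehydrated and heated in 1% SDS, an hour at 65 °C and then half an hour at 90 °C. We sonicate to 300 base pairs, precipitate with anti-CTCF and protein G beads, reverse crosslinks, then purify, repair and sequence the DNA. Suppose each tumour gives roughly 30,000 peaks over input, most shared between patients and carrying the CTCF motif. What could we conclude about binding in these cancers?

My first question is whether the heating frees CTCF from DNA before the antibody arrives. Crosslink reversal takes roughly hours at 65 °C and minutes to tens of minutes at 90 °C, so lightly fixed cells could lose most of their signal. But one to seven days in about 4% formaldehyde is roughly 500 to 4,000 times the exposure of a usual ten-minute, 1% fixation. Crosslinking won't scale linearly, but this dense network needs partial reversal to dissolve. Had the links run out, I'd see near-background sequencing, whereas 30,000 motif-bearing peaks compares well with roughly 30,000 to 60,000 in fresh material.

Could fixation have distorted the map? A sevenfold spread in fixation time could change peak heights and hide weak sites. To invalidate the catalogue, though, it would have to create thousands of matching false peaks across patients. Preferential recovery of open chromatin would favour promoters generally, without putting CTCF motifs under most peaks.

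I'd conclude that these are real CTCF sites, largely shared among the tumours and suitable for choosing candidate insulators. I'd start with strong, shared, motif-bearing peaks. A missing peak wouldn't establish lost binding, and cancer specificity and insulating activity remain questions for the later study.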